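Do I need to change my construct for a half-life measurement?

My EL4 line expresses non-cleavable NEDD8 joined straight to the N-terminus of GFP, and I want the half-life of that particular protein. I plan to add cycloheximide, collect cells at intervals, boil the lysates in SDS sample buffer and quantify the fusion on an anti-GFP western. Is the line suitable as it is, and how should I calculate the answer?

Your line is suitable. This construct causes trouble when fluorescence stands in for abundance. In EL4 cells, the direct fusion gives little light for the protein present, so flow cytometry can miss real accumulation. That is why a new reporter for flow should have a SIINFEKL spacer between NEDD8 and GFP.

You are detecting denatured protein with an antibody, however. A molecule contributes to the band whether or not it was ever fluorescent, so an ordinary chase will do.

1. Start with healthy, growing cells. Take a time-zero sample as you add cycloheximide at a dose that stops translation in your line.
2. Collect equal culture volumes at each interval. Space the early samples closely, since the fusion is degraded rapidly, and finish before viability falls.
3. Chill and lyse each sample promptly with protease inhibitors, then denature it as planned.
4. Load equal cell equivalents. Include a dilution series of the time-zero lysate to establish the linear range of detection.
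5. Stain for total protein, then probe for GFP. Measure the intact fusion near 36 kDa, leaving out any free GFP near 28 kDa.
6. Subtract background, correct for loading and divide each value by the time-zero value to get the fraction remaining.
7. Plot the natural logarithm of that fraction against time. If the points follow a line, its slope is −k and the half-life is ln(2)/k. If they clearly curve, report the time course instead of forcing a single rate onto it.
8. Repeat with independent cultures, fitting each separately to estimate the uncertainty.

This gives the half-life of the direct fusion while translation is blocked. Adding a spacer would only mean measuring a different protein from the one you asked about. Keep your construct and run the chase.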